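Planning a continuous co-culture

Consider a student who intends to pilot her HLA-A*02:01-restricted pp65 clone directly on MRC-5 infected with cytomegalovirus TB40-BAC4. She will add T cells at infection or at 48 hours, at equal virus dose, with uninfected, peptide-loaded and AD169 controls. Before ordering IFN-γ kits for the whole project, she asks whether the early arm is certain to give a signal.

It is not certain. Clones that detect AD169 can remain at background on two-day-old TB40-BAC4 infections, whereas engineered T cells present from the outset respond to TB40. Laboratories' results differ, but so do their doses and effectors, and early addition alone is an unproven remedy.

Her pilot is the right check. She should read both arms undiluted after 24 and 48 hours of co-culture. If both are blank despite sound controls, she should try longer co-culture, higher avidity or another dose, singly. The bulk order should follow a clear TB40-BAC4 response.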